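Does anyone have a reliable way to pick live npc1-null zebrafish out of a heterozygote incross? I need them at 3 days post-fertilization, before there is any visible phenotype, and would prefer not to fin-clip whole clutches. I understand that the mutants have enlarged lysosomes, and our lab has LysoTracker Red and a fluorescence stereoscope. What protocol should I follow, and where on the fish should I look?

Look at the olfactory placodes, the two patches in front of the eyes, **about two hours after taking the larvae out of the dye**.

Your instinct may be to hurry before the signal disappears. But normal larvae stain too, and at first mutants have only a slight edge. With three siblings for every mutant, you would pick plenty of wrong fish. Given time in clean water, the siblings' placodes go dim, while the mutants' remain bright for several hours.

1. Wash the larvae twice in egg water. Carry a separate dish of known wild types through every step.
2. Dilute 1 mM LysoTracker Red DND-99 stock 1:1000 to make 1 µM, and stain for one hour in the dark.
3. Wash three times.
4. **Put the larvae in dye-free egg water and leave them in a dark 28.5°C incubator for two hours.** This creates the contrast, and more quick washes will not do the same job.
5. Anesthetize a few at a time in 0.16 mg/ml tricaine and view them under red fluorescence.
6. Inspect the wild types first. If their placodes have not faded, replace the water and allow more time.
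7. Collect the incross larvae whose placodes still fluoresce strongly, rinse off the anesthetic, and plate them.

Budget a little over three hours before sorting, and stagger big clutches so that each batch waits equally long. About one in four should qualify. If many more do, suspect incomplete washout.

You can expect nearly all your picks to be homozygotes, but the evidence is thin and covers only one null allele. On your first attempt, score at one, two and three hours, then genotype both bright and dim fish. Choose your interval by purity (mutants picked divided by larvae picked) and recovery (mutants picked divided by all mutants).

Other ages, partial-function alleles and other lysosomal mutants need their own validation. Don't count on this to distinguish heterozygotes from wild types.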